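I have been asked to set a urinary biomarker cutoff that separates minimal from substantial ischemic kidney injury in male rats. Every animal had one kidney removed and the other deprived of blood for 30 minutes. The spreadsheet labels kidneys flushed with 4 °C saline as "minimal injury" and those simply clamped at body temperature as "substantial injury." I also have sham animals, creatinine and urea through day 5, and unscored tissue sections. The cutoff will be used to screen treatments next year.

I should relabel these animals by measured injury before fitting any cutoff, because the labels may be backward. Half an hour of warm, blood-filled ischemia is mild, with recovery under way by day 3. A cold saline flush can raise the creatinine peak and leave necrosis through day 5. A cutoff trained on the current labels could reward treatments that harm kidneys.

First I will confirm that shams stayed normal and plot creatinine and urea at baseline and on days 1, 3 and 5. Then I will have necrosis scored blind, giving most weight to days 3–5, when the groups should separate best. Those scores will define the classes.

If we need a gently flushed group, I will request histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C, where it works best. Switching to 15 °C saline would be about as harmful as what we did. HTK causes less injury than saline, though I cannot assume it beats no flush.

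The evidence is thin and laboratories disagree, so our own sections must settle the ranking.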